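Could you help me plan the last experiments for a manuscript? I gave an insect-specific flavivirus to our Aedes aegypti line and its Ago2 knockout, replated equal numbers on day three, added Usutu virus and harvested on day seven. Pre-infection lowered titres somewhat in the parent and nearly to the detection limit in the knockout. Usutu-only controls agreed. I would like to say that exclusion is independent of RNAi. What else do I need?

You need viability data before making that claim. Without Ago2, your first virus may be destroying the cells, which would suppress Usutu even if normal exclusion had vanished. Damage can begin around days three to four, just after you counted, and Usutu-only wells cannot detect it.

1. Make the parental line your main model, since its RNAi is intact.
2. Follow both lines with the first virus alone, alongside mocks, through day seven. Replate exactly as before. This is the experiment that matters most.
3. Examine the cells and run MTT assays at challenge, midway and at harvest. Within each line, calculate 100 × infected signal / mock signal. This reflects both cell number and metabolism.
4. Establish persistent infections, passaging until growth and appearance are normal and titres are steady. Allow 10–30 passages, and be prepared for the knockout to die. These cultures also make much less virus, so weaker exclusion cannot be attributed solely to better health.
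5. Repeat the challenge at matched densities. Tabulate log10(challenge-only titre / pre-infected titre) next to viability. Flag values near the detection limit, which can conceal differences.
6. Add an unrelated challenger, such as Sindbis virus. Suppression only in damaged cultures suggests a nonspecific effect, although healthy cells can exclude unrelated viruses too.
7. Test RNAi in parental cells using first viruses with and without sequence shared with the challenger. Look for severalfold extra suppression that disappears with an unmatched challenger, and for 21-nucleotide RNAs mapping to both strands of the shared region.

For now, describe damage as the leading untested explanation. If the knockout proves less viable, report probable cytopathic effects and leave Ago2's role open. If both lines stay comparably healthy and exclusion persists, you can argue that Ago2 is not required.

Genuine exclusion can coexist with damage. The evidence behind this concern is correlational and comes from one virus and a derivative, so let your own measurements decide.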